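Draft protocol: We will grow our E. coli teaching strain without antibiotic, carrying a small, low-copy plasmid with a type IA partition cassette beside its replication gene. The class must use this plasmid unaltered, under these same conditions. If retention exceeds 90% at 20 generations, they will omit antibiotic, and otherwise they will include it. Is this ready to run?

Comments: Proteins that spread along DNA can silence their neighbours, and ParB could do so here. That is probably how a working cassette can appear inactive, and tests of cassette function therefore call for flanking lac operators plus lacIq on the backbone.

To mislead you, however, the loss would have to be blamed on faulty partition. You ask only whether this exact plasmid stays in the cells. Any loss through silencing will affect the class too, and belongs in your measurement. Proceed as drafted.

1. Start three independent cultures under selection, then wash out the antibiotic.
2. Plate nonselectively at 0 and 20 generations.
3. Replica plate, and compare the resistant fraction with your threshold.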